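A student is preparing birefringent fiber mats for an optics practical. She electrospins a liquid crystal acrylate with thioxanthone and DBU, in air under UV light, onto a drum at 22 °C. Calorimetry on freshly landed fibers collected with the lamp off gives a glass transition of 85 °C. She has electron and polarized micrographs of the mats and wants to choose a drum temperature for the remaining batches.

The disorder in a micrograph accumulates while fibers remain mobile, so it scales roughly as t/τ, where t is the time until gelation and τ is the relaxation time.

For oligomers with glass transitions below room temperature, τ is short and only curing preserves the fibers. A collector near 50 °C can then help, apparently by shortening t more than τ.

Here, fibers land 63 °C below their glass transition. They are glassy, so τ is enormous and t/τ is already negligible. Keep the drum unheated and complete the cure as usual.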